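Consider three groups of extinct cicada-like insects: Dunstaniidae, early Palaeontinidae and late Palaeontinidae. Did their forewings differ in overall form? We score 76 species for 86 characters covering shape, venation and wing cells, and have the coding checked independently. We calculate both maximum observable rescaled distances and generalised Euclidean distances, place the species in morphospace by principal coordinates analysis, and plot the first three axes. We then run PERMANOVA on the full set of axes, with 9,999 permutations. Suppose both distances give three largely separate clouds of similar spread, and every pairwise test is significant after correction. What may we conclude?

PERMANOVA can respond to differences in spread as well as position, particularly when group sizes are unequal. For spread to explain this result, however, the clouds would need to overlap substantially while differing markedly in width. Here they are largely separate and similarly wide. Three axes may show only a modest share of the variation, since 76 species can yield up to 75, but the test uses them all, and further axes cannot erase separation already present. The ordination also uses no group labels. Nor does the test run short of resolution: 9,999 permutations allow probabilities down to 0.0001, far below a corrected threshold of about 0.017 for three comparisons.

Incomplete fossils could also distort the distances. As a rough illustration, two wings each missing a random quarter of the 86 characters would still share about 48, enough for a useful comparison. Creating three false clouds would require extensive gaps that closely followed group membership, and nothing given suggests this. The two distances treat missing scores differently, so their agreement makes such an artefact less likely still.

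The supported conclusion is that Dunstaniidae, early Palaeontinidae and late Palaeontinidae each differed from the others in overall forewing form, as captured by the scored shape, venation and cell characters. They occupy largely distinct regions of morphospace, whichever distance is used. The result does not by itself establish why they differed or how the differences affected flight.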